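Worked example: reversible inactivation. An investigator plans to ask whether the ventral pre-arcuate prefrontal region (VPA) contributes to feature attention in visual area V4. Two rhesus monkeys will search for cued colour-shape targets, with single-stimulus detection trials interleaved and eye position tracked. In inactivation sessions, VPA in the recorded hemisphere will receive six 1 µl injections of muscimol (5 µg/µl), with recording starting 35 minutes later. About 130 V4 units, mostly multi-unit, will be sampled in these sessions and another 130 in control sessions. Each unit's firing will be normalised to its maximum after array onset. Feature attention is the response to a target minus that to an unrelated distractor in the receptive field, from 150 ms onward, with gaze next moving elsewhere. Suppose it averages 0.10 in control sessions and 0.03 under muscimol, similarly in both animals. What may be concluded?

Let's start with what we subtract. Gaze goes elsewhere for both target and distractor, so we have largely removed saccade selection, and the remaining feature signal falls by about 70 percent.

Could we get that just by weakening V4 or sampling different units? Normalising each unit to its maximum cancels a uniform gain change. To turn 0.10 into 0.03 through the denominator alone, we would need peaks roughly three times larger relative to the modulation. That is implausible across about 130 units per condition and in both animals, and we can check visual responses and selectivity in the detection trials.

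Could muscimol reach the neighbouring frontal eye field? Each microlitre can act over roughly a couple of millimetres, so we cannot assume a sharp boundary. But enough spread to make that field the main explanation should conspicuously disrupt contralateral saccades even to single stimuli, which those same trials would reveal. Nothing given suggests this, and the injected tissue receives the strongest dose.

We may conclude that activity in the injected VPA region contributes causally to feature attention in V4 and is needed for most of the measured modulation. We have not shown that the pathway is direct or that VPA is its only source.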